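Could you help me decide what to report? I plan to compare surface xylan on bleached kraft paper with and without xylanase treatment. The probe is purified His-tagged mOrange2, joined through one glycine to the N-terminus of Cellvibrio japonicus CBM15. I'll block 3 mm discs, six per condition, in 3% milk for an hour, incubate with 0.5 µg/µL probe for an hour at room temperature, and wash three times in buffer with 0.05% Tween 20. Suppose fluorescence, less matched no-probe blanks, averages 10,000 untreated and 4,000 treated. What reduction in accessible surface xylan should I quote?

The obvious reading is a 60% reduction, since (10,000 − 4,000)/10,000 = 0.60, and your matched blanks already remove the paper's own fluorescence.

What could undo that is the probe failing to report xylan faithfully. With only one glycine between the domains, could mOrange2 crowd the binding site? CBM15 folds independently and binds xylan in an open groove on one face of its β-sandwich, so a fusion at the terminus is unlikely to reshape it. Any modest loss of affinity would also apply to both sets of discs, scaling both signals similarly and largely cancelling in the ratio. To mislead you seriously, the fusion would have to bind something else, such as cellulose. Crowding is an implausible way to gain a new specificity, and losing most of the signal after xylanase is what you would expect of a working xylan probe.

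The straightforward reading holds. Quote an approximately 60% reduction in accessible surface xylan, as measured by CBM15 binding, with a confidence interval from your six discs per condition.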